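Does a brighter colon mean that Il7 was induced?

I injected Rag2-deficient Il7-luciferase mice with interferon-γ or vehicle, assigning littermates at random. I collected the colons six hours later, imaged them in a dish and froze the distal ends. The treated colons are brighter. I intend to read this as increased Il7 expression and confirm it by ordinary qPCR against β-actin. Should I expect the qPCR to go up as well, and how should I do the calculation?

Yes, expect it to go up, and use the ordinary calculation.

Imaging and qPCR can disagree when a treatment changes the amount of producing tissue. For example, T cells given to Rag-deficient mice consume surplus IL-7, and epithelial hyperplasia recedes over roughly eight to twelve weeks. The colon dims, but normalization largely cancels the lost epithelium. Il7/β-actin can even rise, apparently because IL-7 receptor-dependent repression is relieved. Labs have had mixed results with that pattern, so check it with cell counts and qPCR if you ever do transfers.

Your colons came out after six hours. That is too soon to grow appreciably more epithelium, and you added no cells that consume IL-7. The extra light can reasonably be read as more promoter activity per producer.

1. Measure background-subtracted photon flux, using the same region, exposure and luciferin timing for every colon.
2. Extract RNA from the frozen segments, treat it with DNase and reverse-transcribe equal amounts.
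3. Run Il7 and β-actin in technical replicates, with no-template and no-reverse-transcriptase controls. Confirm that both primer pairs amplify with close to full efficiency and that β-actin is steady between groups.
4. Average the replicates and calculate ΔCt = Ct(Il7) − Ct(β-actin) for each mouse.
5. Subtract the mean vehicle ΔCt from the mean treated ΔCt to get ΔΔCt. The fold change is 2^(−ΔΔCt).
6. Compare the groups on their ΔCt values, treating each mouse as one observation, and report a confidence interval.

The two fold changes need not be equal, since luciferase protein and Il7 mRNA accumulate and decay at different rates. If both rise, report that the treatment increased colonic Il7 expression.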